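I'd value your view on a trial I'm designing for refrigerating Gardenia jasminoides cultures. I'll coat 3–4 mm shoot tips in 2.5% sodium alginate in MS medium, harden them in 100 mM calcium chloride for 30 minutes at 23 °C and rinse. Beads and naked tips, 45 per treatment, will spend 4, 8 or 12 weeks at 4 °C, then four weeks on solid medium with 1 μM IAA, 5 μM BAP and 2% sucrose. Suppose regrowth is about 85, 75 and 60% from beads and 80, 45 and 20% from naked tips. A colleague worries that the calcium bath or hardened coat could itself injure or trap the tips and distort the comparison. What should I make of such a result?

Your colleague's concern is easiest to judge by following a tip through the procedure. It first meets the calcium bath, where some calcium is bound by the alginate and much of the excess is rinsed away. Thirty minutes in 100 mM is a conventional, brief exposure. Any injury should already show at four weeks, yet 85% of beads regrow against 80% of naked tips. Even if every early bead failure came from the bath, that would be only about 15%, and it would work against the beads.

The tip then sits in the cold, surrounded by water and MS nutrients that naked tips may lack. That is part of what encapsulation provides, although you should state what the naked tips were stored on, since drying could account for much of their decline.

Finally, the shoot must emerge to be counted. A living tip trapped in the gel would be scored as a failure, but 2.5% alginate is usually soft enough to penetrate, and the early regrowth shows that most get out. Trapping would again understate the benefit. Use the same endpoint for both groups, such as new expanded leaves, and keep all starting tips in the denominator.

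I would read the result as encapsulation preserving regrowth during refrigeration. The five-point difference at four weeks is negligible, but the advantages of 30 points at eight weeks and 40 at twelve are substantial. Neither calcium injury nor trapping could plausibly create them. Unstored beads and naked tips would quantify any small coating penalty, but your conclusion doesn't depend on that.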